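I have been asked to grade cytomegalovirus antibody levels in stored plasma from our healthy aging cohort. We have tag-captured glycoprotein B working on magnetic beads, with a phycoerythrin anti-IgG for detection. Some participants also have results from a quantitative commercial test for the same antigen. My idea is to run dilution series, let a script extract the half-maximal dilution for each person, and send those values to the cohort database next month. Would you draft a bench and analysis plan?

A quick export of half-maximal dilutions could place weak responders level with, or above, your strongest ones. Each EC50 is measured relative to that person's own maximum, and on beads those maxima can be separated by several powers of ten. You could be throwing away the feature that best tracks antibody level.

Begin with participants whose commercial results run from low to high. Prepare eight dilutions of each plasma, starting at 1/25 and proceeding in fourfold steps, with empty beads in every well. Titrate a positive pool on this and all later plates to reveal drift and permit calibration to a reference standard.

Next comes the decision that matters most. View the curves together at their measured heights, with no scaling to percent of maximum. Keep your EC50 plan if they meet at one plateau and mostly differ in horizontal position. If they flatten at very different levels, do not constrain them to one Top, and calculate two further scores.

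For the first, subtract empty-bead fluorescence and integrate against log dilution by the trapezoidal rule, keeping the limits identical for all participants. For the second, take log(glycoprotein B signal / empty-bead signal) at a dilution that is nearly maximal and reproducible. Try 1/100, as less dilute plasma risks extra noise and prozone suppression. Flatness there is acceptable when people flatten at different levels.

Then plot both scores and EC50 against the commercial values and compare their Spearman coefficients. Watch for compression at the high end, and dilute further if the strongest samples pile up at a common bead or instrument ceiling. Should the one-well score match the integrated score, run the remaining cohort at that dilution alone.

This local comparison matters because the approach has had little testing across platforms and the unequal heights remain unexplained. Label the database field as semiquantitative, since correct ordering does not establish proportionality to concentration.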